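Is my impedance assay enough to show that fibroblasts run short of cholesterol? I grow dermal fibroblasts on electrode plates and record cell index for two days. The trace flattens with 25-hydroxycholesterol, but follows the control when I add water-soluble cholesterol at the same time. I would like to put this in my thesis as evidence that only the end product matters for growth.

Not yet. Added cholesterol can cancel the oxysterol's repression of SREBP-2 genes, so the whole pathway may be back. Whether fibroblasts do this needs checking.

Run matched wells with vehicle, each compound separately and both together. Measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR, calculate 2^−(target Ct − reference Ct), and normalise to vehicle.

Growth with those genes still repressed suggests a true bypass. If they recover in the combined wells, you cannot tell supply from renewed synthesis or oxysterol neutralisation, and intermediates remain candidates.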